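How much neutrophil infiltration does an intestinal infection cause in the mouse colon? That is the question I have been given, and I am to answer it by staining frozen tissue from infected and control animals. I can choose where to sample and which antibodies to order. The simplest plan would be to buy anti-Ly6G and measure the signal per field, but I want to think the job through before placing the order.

What matters most is which cells I call neutrophils. Ly6G won't settle that, because epithelial cells in the mouse distal colon express it themselves and stain brightly with no infection present. Signal per field would give my controls an infiltrate they don't have. The proximal lining is nearly or entirely negative, so I could also create a group difference just by cutting at different places.

That puts a conjugated neutrophil elastase antibody on the order beside the conjugated Ly6G. I'll keep proximal and distal pieces separate for every mouse, controls included.

At the bench, my 10 µm sections will get 4% paraformaldehyde for 15 minutes and 0.3% Triton X-100/PBS for 10, at room temperature. After an hour in 3% BSA/PBS, both antibodies go on overnight at 4 °C. Then come a PBS/0.1% Tween-20 wash, 30 minutes of phalloidin, DAPI mounting and the confocal.

The number I hand back will be the density of elastase-positive cells in infected versus control mice, calculated separately for each end of the colon.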